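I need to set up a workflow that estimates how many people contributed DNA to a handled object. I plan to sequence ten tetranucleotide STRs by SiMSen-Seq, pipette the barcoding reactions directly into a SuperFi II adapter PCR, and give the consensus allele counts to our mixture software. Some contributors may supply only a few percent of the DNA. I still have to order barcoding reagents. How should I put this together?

The natural first move is to buy the highest-fidelity enzyme and use it throughout. But fidelity describes wrong bases, and my contributor count depends on telling faint alleles from slippage products one repeat short. In this assay, barcoding with the SuperFi II system gives about twice as much of that stutter as the Phusion Hot Start II system, though both proofread and carry a binding domain. Consensus leaves that ratio on average.

So I'll copy the Phusion package intact. Each 10 µL gets 0.1 U enzyme, its 1X buffer, 2.5 mM MgCl₂, 0.5 M L-carnitine, 0.2 mM dNTPs, 40–100 nM of each primer and 1 ng DNA. After 3 min at 98 °C, I'll run four cycles of 98 °C for 10 s, 59 °C for 6 min and 72 °C for 30 s, then another 30 s at 72 °C. Then 8 µL goes into the 25 µL adapter PCR.

I expect 1–2% consensus stutter across loci. I'll measure stutter and STR yield on known single-source DNA first, and calibrate the software with my own per-locus values.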